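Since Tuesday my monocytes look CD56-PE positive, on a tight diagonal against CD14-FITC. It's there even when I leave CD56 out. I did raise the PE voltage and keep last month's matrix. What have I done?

You've undercompensated FITC into PE. Raising the PE voltage amplified the spillover from bright CD14-FITC, but the old matrix still subtracts the smaller amount, hence the diagonal without CD56.

1. Run unstained and single-stained controls at the new voltages, with the FITC control at least as bright as your monocytes.
2. Recalculate the whole matrix, since PE's spillover into other channels has changed too.
3. Check the tube without CD56. The diagonal should flatten, though monocytes will retain some autofluorescence, and you can set your gate there.

Your files since Tuesday are recoverable by applying the new matrix, provided the voltages match and the signals stayed on scale. Rerun compensation whenever you change a fluorescence voltage.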